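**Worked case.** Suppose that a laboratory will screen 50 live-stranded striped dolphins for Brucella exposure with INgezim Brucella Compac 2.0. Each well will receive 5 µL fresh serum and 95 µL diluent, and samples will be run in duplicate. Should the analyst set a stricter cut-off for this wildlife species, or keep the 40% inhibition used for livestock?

A blocking test is being used beyond the animals it was built for. Because it counts all interference with binding as a response, extra background in the new samples can masquerade as exposure. This occurs with dolphin serum at 1:5 and 1:10, probably through nonspecific or cross-reactive blocking, and a higher threshold might seem a sensible defence.

The excess positives depend on concentrated serum, however. Here 5 µL in a total of 100 µL is 1:20, which is the provisional working dilution for this kit in dolphins. At that strength, the ordinary threshold separates known negatives from culture-confirmed cases. Raising it would risk losing true positives for no demonstrated gain.

The analyst should keep 40%. Inhibition is calculated as 100 × (1 − sample optical density / negative control optical density), and positives are reported as evidence of exposure.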